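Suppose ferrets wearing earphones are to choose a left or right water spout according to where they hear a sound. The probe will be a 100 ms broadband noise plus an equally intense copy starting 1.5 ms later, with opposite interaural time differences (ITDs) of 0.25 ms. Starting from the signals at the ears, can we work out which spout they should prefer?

Weight each band's instantaneous ITDs toward rising envelopes. To see why, add copies with delay D and ITD magnitude T. Their separations at the ears are D±T, giving gains 2|cos(πf(D±T))| at frequency f. The louder ear therefore alternates across bands, while unweighted overlap ITDs center near zero.

Now assume that rises count more. Standardize each ear's envelope slope as z, multiply the ears' weights 1/(1+exp(−z)), and pool the weighted ITDs. The histogram leans toward the lead.

That preference is established in humans, so predict the lead-side spout and check it against the ferrets' choices.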